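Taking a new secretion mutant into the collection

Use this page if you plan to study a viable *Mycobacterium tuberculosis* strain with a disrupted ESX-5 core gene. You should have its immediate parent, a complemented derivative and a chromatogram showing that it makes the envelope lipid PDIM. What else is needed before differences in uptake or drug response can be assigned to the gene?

A PDIM-positive ESX-5 core mutant can be hypersensitive to ampicillin plus clavulanic acid even after complementation, so the chromatogram does not clear its background. Evidence is thin and comes from CDC1551 transposon mutants, so test your own strain.

1. Verify restored PE_PGRS secretion, because failed complementation could mimic a background defect.
2. Grow all three strains to an OD600 of 1.0 for comparable inocula.
3. Spot 5 µl, undiluted and diluted 10-fold and 100-fold, on 7H10 with and without 30 µg/ml of each drug. Clavulanic acid stops the native beta-lactamase from hiding a leak.
4. Incubate triplicates. Require the parent to tolerate the drugs and a known leaky control to fail, which validates the plates.
5. If all three grow, confirm gene inactivation. If only the mutant fails, attribute that to the mutation and proceed.
6. If the complemented strain also fails, record a background defect. Claim a leak only with support from increased ethidium bromide uptake, since other causes are possible. Sequence or rebuild the mutant, and meanwhile credit the gene only with phenotypes that complementation reverses.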